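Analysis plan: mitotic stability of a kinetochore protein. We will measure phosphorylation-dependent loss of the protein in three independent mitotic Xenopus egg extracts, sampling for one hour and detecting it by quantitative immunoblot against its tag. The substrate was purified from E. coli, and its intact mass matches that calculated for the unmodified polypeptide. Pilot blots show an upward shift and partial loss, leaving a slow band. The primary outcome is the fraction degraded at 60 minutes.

A lingering slow band can be exaggerated when a substrate is translated in reticulocyte lysate. Kinases there may phosphorylate it in advance, speeding its arrival at a protected, hyperphosphorylated state in the extract. Such substrates warrant a parallel portion treated with phosphatase beads and then desalted. Our protein never encountered that lysate, and its mass shows no added phosphate. There is nothing to remove, so we will add it directly.

For each lane, we will subtract background and sum all forms of the protein within the linear range of detection. The fraction degraded will be one minus the ratio of that sum to its time-zero value. We will report the 60-minute result and the initial rate for each extract, together with their means and ranges.

Interphase and proteasome-inhibited reactions will test dependence on mitosis and on the proteasome. Lambda phosphatase treatment of immunoprecipitated protein will establish whether the shift is phosphorylation. Calcium and EGTA will be held constant. Any residue will be counted as protein that survived under these extract conditions.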